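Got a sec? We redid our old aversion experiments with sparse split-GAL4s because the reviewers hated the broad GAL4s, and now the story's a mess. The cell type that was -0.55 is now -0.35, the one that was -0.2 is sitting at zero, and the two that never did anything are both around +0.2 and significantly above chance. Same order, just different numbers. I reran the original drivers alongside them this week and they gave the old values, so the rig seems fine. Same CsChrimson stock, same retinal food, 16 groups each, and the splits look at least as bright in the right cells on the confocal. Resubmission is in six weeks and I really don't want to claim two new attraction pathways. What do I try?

All four moved by +0.2, which suggests the split background has its own light preference. Subtract that and you recover your old results, with no new attraction pathways.

1. Cross an empty split with matching landing sites to your CsChrimson stock now, and reset the experimental crosses alongside it. If you must order it, start with an unrelated split.
2. In about two weeks, run 16 groups each, interleaved, including siblings without retinal. A visual bias should persist in those.
3. Test each split against the empty split rather than chance, using Dunnett's test, and show raw PIs plus differences. Compare the broad drivers with empty GAL4.

If the empty split gives +0.2, your story stands. If it gives zero, test the hemidrivers alone and a second split per cell type before claiming attraction.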